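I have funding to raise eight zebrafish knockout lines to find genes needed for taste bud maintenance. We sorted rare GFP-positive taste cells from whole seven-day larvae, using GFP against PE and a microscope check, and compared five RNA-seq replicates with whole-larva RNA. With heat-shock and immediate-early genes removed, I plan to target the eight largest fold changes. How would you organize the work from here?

First establish that your eight genes are expressed in taste buds, or you could spend months raising pancreatic mutants. Digestive cells can enter a sort through autofluorescence or faint reporter activity. They can look convincing by microscopy, and replication does not remove them.

For a gene confined to one cell type, enrichment is roughly (s·x + b)/(r·x + b). Here s and r are that type's fractions of sorted and reference RNA, x is its expression level, and b is the pseudocount. Hugely expressed digestive enzymes reach nearly s/r, while modest taste transcripts shrink towards one. A minor contaminant can therefore beat both real markers and stress genes.

Steps 3 to 5 matter most for your choice. Steps 1 and 2 are reasoned precautions whose benefit is untested, so repeat the enzyme qPCR after any change.

1. Pass reporter-negative siblings through your gate. Divide their positive-event rate by the transgenic rate to estimate the autofluorescent share, and tighten the gate if it is appreciable.
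2. Image transgenic viscera for dim GFP, and assay a pilot sort for elastase, trypsin and chymotrypsinogen by qPCR. If they are enriched, remove the viscera or require a second label.
3. Assign your leading genes to tissues. Withhold any block from one organ, and flag genes that covary with it across replicates, including unannotated ones.
4. Locate established taste-restricted markers and consider candidates down to their ranks, even beyond the first hundred. A widely expressed gene may be barely enriched yet present in taste cells.
5. Test candidates across that range by in situ hybridization in intact larvae, since qPCR on sorted RNA inherits its contaminants. Expect only a minority to validate, so begin with a few dozen. Revisit your discarded stress-like genes too, because a real marker can resemble one.

Design guides once you have seen staining in taste buds.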